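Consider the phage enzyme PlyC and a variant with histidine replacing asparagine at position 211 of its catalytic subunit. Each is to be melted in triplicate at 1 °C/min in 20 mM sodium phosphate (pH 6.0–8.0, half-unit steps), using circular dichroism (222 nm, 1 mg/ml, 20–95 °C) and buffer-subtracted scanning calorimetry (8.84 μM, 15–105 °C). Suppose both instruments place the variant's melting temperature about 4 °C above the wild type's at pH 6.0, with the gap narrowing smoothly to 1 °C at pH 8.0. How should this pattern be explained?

Histidine usually titrates around pH 6 to 7, whereas asparagine stays neutral, so your substitution adds a positive charge that fades over the same range as the stability gap. If the folded protein holds that proton more tightly than the unfolded protein does, protonation will stabilise it. Taking a rough unfolding enthalpy of 100–200 kcal/mol, the pH-dependent 3 °C corresponds to about 1–2 kcal/mol, which is plausible for a favourable electrostatic interaction.

Changing pH could also alter the starting fold. However, you compare the proteins at each pH, so shared effects largely cancel. The variant would need its own rearrangement, unrelated to the histidine's charge yet following its titration. That is unlikely over this mild range, and your CD signals before heating would reveal any large difference.

The buffer's ionic strength also rises, from roughly 25 to 55 mM. This could weaken an exposed charge interaction somewhat, but is unlikely to remove three quarters of the advantage by itself. Finally, PlyC's catalytic subunit unfolds irreversibly, so aggregation and heating rate can influence the midpoint. Your scan rates and concentrations match, since 8.84 μM holoenzyme is about 1 mg/ml, making this a fair comparison of apparent melting temperatures.

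The likeliest explanation is that protonated His211 stabilises the catalytic subunit, probably by interacting with nearby acidic residues, and that this benefit fades as it deprotonates. The remaining 1 °C at pH 8.0 could reflect residual protonation from a raised pKa, or slightly better packing or hydrogen bonding by neutral histidine. Assign the shift to the catalytic subunit's transition, which precedes that of the more stable binding octamer. Naming the interacting partner would take structural or mutational evidence.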